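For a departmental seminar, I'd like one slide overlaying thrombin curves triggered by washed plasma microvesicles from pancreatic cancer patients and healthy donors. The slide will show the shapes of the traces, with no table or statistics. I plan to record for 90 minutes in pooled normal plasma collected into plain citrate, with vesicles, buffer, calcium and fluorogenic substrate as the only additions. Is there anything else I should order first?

You have what you need. The plasma's tissue factor pathway inhibitor damps weak vesicles, so healthy-donor curves often don't finish. That calls for a blocking antibody when you need peaks and areas from every sample.

Your slide shows only shapes, and the gross difference between pancreatic cancer and healthy-donor vesicles is visible without antibody. Keep the plasma free of corn trypsin inhibitor and added phospholipid, as planned. Include a vesicle-free blank, leave any unfinished traces in the picture, and plot both groups on the same axes.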